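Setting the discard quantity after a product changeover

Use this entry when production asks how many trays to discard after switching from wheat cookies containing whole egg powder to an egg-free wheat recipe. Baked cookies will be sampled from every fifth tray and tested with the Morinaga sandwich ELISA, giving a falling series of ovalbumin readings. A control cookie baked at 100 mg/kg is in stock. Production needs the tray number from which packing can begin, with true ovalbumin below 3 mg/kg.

1. Do not correct late trays with the stock control. Recovery drops from about four fifths at its level to little over a third at traces, so you would report half the content and start packing too early.
2. Dose the egg-free dough with diluted egg powder premix to give 3 mg of ovalbumin per kg of finished cookie. Bake normally, so that processing matches.
3. Extract this reference, a blank and the samples together, so that readings are comparable.
4. Start packing at the first sampled tray from which all readings stay below this reference's by more than the measurement uncertainty.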